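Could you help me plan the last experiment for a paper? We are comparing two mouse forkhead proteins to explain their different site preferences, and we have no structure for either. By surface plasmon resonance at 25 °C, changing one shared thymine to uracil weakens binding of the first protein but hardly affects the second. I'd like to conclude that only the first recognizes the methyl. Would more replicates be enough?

More replicates would leave the ambiguity intact. Your second protein might recognize the methyl but grip the DNA differently once it is gone, making up the lost energy. That explanation is inferred from a single precedent, so test it directly.

1. Prepare roughly 60-base-pair targets with T:A, U:A, C:G and 5-methyl-C:G at the shared position. Measure each with both proteins in replicate.

2. For each protein, compare 0.59 ln[Kd(U)/Kd(T)] with 0.59 ln[Kd(C)/Kd(5-methyl-C)], including errors. Both estimate the methyl's worth in kcal/mol.

3. Run DNase I footprints on singly end-labeled thymine, uracil and methylcytosine targets, with no protein and with each protein at saturation. A uracil difference confined to the bound lanes means that its Kd belongs to an altered complex.

If the second protein shows methylcytosine rescue with a normal footprint, both proteins probably sense the methyl, whether by touch or through DNA shape. Your proposed contrast is supported if it ignores the methyl in both pairs, still binds specifically and gives matching footprints. If it binds neither cytosine target specifically, leave the question open.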